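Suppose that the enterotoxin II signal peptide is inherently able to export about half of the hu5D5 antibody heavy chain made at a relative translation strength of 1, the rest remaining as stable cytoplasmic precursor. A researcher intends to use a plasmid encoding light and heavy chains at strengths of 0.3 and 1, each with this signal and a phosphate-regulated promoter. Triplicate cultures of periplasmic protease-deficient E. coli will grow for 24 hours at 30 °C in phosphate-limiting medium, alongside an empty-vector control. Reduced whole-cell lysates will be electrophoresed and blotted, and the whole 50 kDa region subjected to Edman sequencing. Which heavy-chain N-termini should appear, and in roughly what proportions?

Your comparison is between two forms of one chain in the same sample, so most errors should cancel. Whole-cell lysis in reducing SDS recovers both periplasmic protein and cytoplasmic aggregates. The 23-residue signal adds only about 2.5 kDa, so taking the whole region captures both forms, and they should transfer similarly. The precursor is stable by assumption, while the protease-deficient host limits selective loss of exported chain.

One difference from the inherent export figure is that your cells also make light chain, which uses the same Sec machinery. At 0.3 against 1, however, it adds roughly 30% more chains and, being half as long, only about 15% more polypeptide. Even if export capacity were completely saturated and shared proportionally, heavy-chain export would fall only from 50% to roughly 40%. If the signal peptide itself is limiting, as you suppose, the effect would be smaller still.

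What need not cancel is the Edman response, since only free N-termini are read. Mature heavy chain begins with glutamate, which can cyclise, but far more slowly than glutamine, so little should be blocked after a day at 30 °C. Precursor could retain some formyl-methionine, but deformylation is normally efficient, and half of it would need to remain blocked to turn 1:1 into 2:1. Its methionine should stay attached because lysine follows it. Host proteins will add background residues, which your empty-vector sample helps identify, so compare several clean cycles where the two sequences differ.

You should see two heavy-chain sequences in roughly equal amounts: the mature terminus, EVQLVES, from exported and cleaved chain, and the signal-peptide terminus, MKKNIAF, from cytoplasmic precursor. Treat the ratio as semiquantitative, with anything from about 40:60 to 60:40 consistent with half being exported. The light chain runs near 25 kDa after reduction and will not contribute.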